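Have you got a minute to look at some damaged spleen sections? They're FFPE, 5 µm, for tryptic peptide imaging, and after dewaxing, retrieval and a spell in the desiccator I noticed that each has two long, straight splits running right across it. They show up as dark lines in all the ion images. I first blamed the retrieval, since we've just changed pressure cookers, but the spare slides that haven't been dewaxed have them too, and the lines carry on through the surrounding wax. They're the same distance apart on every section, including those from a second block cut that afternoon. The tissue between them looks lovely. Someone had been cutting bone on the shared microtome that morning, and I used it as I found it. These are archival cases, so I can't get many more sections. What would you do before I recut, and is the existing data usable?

This is almost certainly a nicked blade, probably from the bone. Straight splits running through the wax, with identical spacing in two blocks, point to two damaged spots on the edge, so your pressure cooker is in the clear.

Before recutting, I'd do the following.

1. Fit a new blade, and clean the holder and clamping plate of wax and grit.
2. Cut a ribbon from a blank wax block. If lines persist, check the holder for burrs or debris, or use another microtome.
3. Inspect your block faces for scores or embedded grit. Shallow scores should clear within a few sections.
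4. Chill the blocks on ice and align each face carefully to the blade, so you lose as little as possible to trimming. Keep the first sections and check one before cutting more.

The existing data should be usable. Mask the splits plus a pixel or two on either side, widening that if you see edge effects, before normalisation, segmentation and statistics. Total ion current normalisation can otherwise inflate noise in the gaps. Don't interpolate across them, and mention the exclusion in your methods.

With archival material this scarce, I'd only recut cases where a split crosses something you need, or leaves too little white pulp to compare. The spare slides are still good for imaging, H&E or peptide identification by LC-MS/MS.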